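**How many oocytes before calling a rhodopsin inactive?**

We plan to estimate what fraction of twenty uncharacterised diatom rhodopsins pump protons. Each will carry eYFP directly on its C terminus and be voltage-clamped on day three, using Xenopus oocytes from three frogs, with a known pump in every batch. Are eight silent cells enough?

**Best answer**

Most people would worry about a bad batch, but your known pump will reveal that.

What concerns me is that every replicate tests the same modified protein. An appendage can block contacts needed for activity while leaving other properties intact. A bulky tag on the adenosine A2A receptor's inner tail weakens signalling, probably by hindering its G protein, although antagonist binding stays normal.

Here eYFP could silence a real pump in every cell, making your fraction too low however many you record.

Direct C-terminal tags, even small epitopes, can abolish rhodopsin photocurrent. The evidence is essentially one protein, but you can't tell which candidates will follow it. Spend your extra oocytes on two more versions of each silent candidate, in the same batches. One is untagged. Because that may reach the surface poorly, the other needs an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Count silent direct fusions as undetermined until you have tested both.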